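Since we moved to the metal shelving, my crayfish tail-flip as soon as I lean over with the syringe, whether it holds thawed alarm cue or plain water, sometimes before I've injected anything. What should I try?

They're most likely seeing you loom over them, since the move probably changed their sight lines or put you between them and the light. Cover the tank sides, hang a screen with a peephole or camera, and inject from behind it through a meter or so of airline tubing. Fix the outlet just underwater before acclimation, and chase each dose slowly with enough tank water to clear the line, about 15 to 20 mL per meter.

The other good candidate is vibration, which metal shelving carries well. Set each tank on dense foam over plywood, move air pumps off the rack, and support the tubing separately so that handling the syringe doesn't tug anything.

To tell which, lean over without touching the rack, then stay hidden and step up to it or touch it as you normally would. Try each on a few animals, several minutes apart. If both set them off, make both changes, and if that fails, run trials on a solid bench.

Give them a shelter, an opaque floor and a night to settle, and resume once plain water no longer causes flips. Flag the trials run since the move, because the startle could have masked any response to the cue.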